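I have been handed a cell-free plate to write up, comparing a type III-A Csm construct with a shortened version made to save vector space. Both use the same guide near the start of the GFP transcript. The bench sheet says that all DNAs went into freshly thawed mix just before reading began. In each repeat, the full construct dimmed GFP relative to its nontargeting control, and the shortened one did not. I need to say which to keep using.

A Csm construct that fails to repress makes me check the setup. Expressing it before the reporter, as one would for Cascade, can hide activity, and so can aiming late in the transcript. Here, though, the DNAs went in together and the site is early. The full construct also shows that this guide works on this schedule. I can take the comparison at face value, calculate the usual background-corrected ratios, and recommend keeping the full construct. I will write that the shortened version gave no detectable repression under these conditions.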